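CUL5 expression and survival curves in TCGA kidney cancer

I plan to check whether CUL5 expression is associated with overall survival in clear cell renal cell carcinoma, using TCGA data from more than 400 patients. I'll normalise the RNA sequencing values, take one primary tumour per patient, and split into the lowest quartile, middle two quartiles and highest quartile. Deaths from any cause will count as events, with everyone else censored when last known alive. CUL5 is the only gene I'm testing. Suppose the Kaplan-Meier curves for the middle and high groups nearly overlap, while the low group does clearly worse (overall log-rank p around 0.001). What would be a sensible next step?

The size of the signal can be estimated first. With roughly 450 patients and a third dying during follow-up, there would be about 150 events. Comparing one quarter of the cohort with the rest gives a standard error near 0.19 for the log hazard ratio, so the stated p value suggests a hazard ratio of roughly 2. With one gene and preset cut points, chance is an unlikely explanation. The overlapping upper curves are compatible with risk being concentrated at low expression.

The main concern is that the low group may contain older patients or more advanced tumours. Suppose, roughly, that metastatic disease quadruples the hazard and affects 15% of the other patients. A prevalence of 30% in the low group would produce a hazard ratio of only about 1.3, and reaching 2 would require over 60%. A ten-year age gap might contribute a factor of about 1.3 to 1.4, but so large a gap is unlikely. No single modest imbalance would explain the result, although stage, grade and age together could account for a substantial share. Even then, the association would be real, with CUL5 marking aggressive disease while adding less independent information.

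The sensible next step is to tabulate age, stage, grade and metastasis across the groups, then fit a Cox model containing CUL5, age, stage and grade. Stage already largely captures metastasis, and about 150 events comfortably support this model. Keep the original groups, check proportional hazards, and examine continuous expression with a spline, since merging the upper groups would be a choice made after seeing the curves. Compare adjusted and unadjusted hazard ratios in the same patients, then seek confirmation in an independent cohort. The result already supports an association between low CUL5 and shorter overall survival, and these steps will establish whether it has independent prognostic value, though they cannot show causation.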